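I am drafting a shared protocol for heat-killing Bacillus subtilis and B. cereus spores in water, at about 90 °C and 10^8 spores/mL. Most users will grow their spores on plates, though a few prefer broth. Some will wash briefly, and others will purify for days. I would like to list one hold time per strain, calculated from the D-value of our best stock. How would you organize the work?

If your best stock is your cleanest, its timing could leave other people's suspensions undertreated. Crude plate-grown spores of both species die more slowly than purified ones under your conditions. The gap is smaller for broth-grown spores. Whether it comes from material around the spores or from handling is unknown, and no correction factor is established.

For each strain, proceed as follows.

1. Collect everyone's growth and cleanup procedures, and identify the crudest and cleanest preparations the protocol must cover.
2. Choose the required log reduction and your safety margin.
3. Book several days, with about another week for full purification.
4. Grow two independent plate harvests, and split each between the two cleanup extremes. Do the same separately for broth if it will stay in the protocol.
5. Match preheating, storage time and starting viable counts within each pair. The crude portion should be tested at the same age as its purified partner.
6. Heat each pair together in water at your working temperature. Take replicate samples at the start and at intervals, then cool, dilute and plate them.
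7. Plot log10 of the surviving fraction against time, and read where each curve reaches your target. Multiplying a D-value, the time for a tenfold kill, can mislead because curves can bend.

Don't substitute measurements of core water, calcium dipicolinate or germination rate. All three can match while resistance differs.

Where the times agree well within your margin, list one hold for that range of purity. Where the harvests disagree, adopt the slower curve while you test additional ones. Where cleanup shifts the time by more than replicate variation, the first thing to try is prescribing one cleanup and basing the hold on the slowest-dying preparation still in use. Verify it in your users' actual vessels and volumes, and require them to record their cleanup and growth format and keep both unchanged.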